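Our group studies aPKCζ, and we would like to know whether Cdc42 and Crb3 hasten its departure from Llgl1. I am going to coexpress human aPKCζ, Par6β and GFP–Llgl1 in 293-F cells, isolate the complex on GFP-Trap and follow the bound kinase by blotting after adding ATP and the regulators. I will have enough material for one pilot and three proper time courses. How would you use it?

Spend the pilot comparing Mg-ADP-preloaded beads with mock-treated ones. The related aPKCι–Par6α–Llgl2 complex does not wait for its regulators once washed, and ATP alone drives off about 80% of the kinase and Par6 in minutes. Preloading suppresses this, and Cdc42 with Crb3 peptide overcomes the suppression. Your isoforms may or may not follow suit, but if they do, skipping the step could make real regulation look negligible.

Keep everything at 16 °C with 10 mM MgCl2 in the buffer. Preincubate half the batch with 10 µM ADP and half without. Split each again, giving one portion 100 µM ATP and the other ATP plus 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide. Collect beads at 2.5 and 15 minutes, and score the loss of bound protein as dissociation.

Should ADP fail to slow release, adjust its concentration or loading time before committing more material. Should the mock sample already be stable in ATP and respond to regulators, omit ADP. Should ADP block the early loss and the regulators bring release back, preload all three time courses.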